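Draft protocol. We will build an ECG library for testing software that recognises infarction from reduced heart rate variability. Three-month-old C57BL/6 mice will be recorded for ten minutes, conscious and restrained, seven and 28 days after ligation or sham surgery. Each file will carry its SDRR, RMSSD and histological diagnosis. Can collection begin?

Comments. The library assumes that healthy files score high enough for diseased ones to stand below them. Two classes merge when the normal one already lies at the bottom of the scale. Restrained C57BL/6 mice can lie there, probably through sympathetic dominance, so sound software might be blamed for missing a difference that the files never contained.

Select the strain by its restrained baseline first. C57BL/6 × 129/Sv F1 hybrids can be three to four times more variable, falling 60–80% with infarction, although experience differs among laboratories.

1. Check a few healthy mice of both backgrounds on your equipment, after the intended acclimatisation.
2. Adopt hybrids if their variability is severalfold greater.
3. Size the library for a fall of less than 60%.
4. Budget for losing about half, ordering two females or 2.5 males per infarcted survivor.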